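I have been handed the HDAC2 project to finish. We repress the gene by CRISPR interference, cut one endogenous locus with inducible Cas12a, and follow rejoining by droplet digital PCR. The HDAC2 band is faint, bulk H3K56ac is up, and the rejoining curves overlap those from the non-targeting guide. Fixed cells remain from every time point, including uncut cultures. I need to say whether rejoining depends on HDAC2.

Blots pool molecules from whole cells, while my curves come from one locus that a few leftover molecules could serve. I could therefore get these results with HDAC2 still working there.

I'll immunoprecipitate HDAC2, H3K56ac and total H3 from every time point and amplify beside the cut. After subtracting IgG from percent input, I'll divide repressed by control occupancy wherever the control is clearly above background. Delayed arrival with falling acetylation per H3 would suggest residual activity. Unless occupancy stays near background and acetylation stays high throughout, I'll leave the requirement open.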